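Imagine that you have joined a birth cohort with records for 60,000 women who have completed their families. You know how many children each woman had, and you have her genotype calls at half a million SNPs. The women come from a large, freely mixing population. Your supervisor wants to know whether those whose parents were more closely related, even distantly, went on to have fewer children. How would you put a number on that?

Most people reach first for F_UNI, the allele-frequency estimator, because it needs no tuning. But consider why a woman is homozygous at a common SNP. Often it is luck, and tells you almost nothing about the rare recessives that appear to do the damage. When she is homozygous for megabases on end, she has inherited one ancestral segment twice, rare variants included.

So measure those segments. Take cleaned autosomal calls, unimputed and unpruned, and have PLINK find runs of homozygosity longer than 1.5 megabases. Add them up and divide by three gigabases. That is F_ROH. Regress family size on it, with age and at least ten principal components. A sixteenth of the slope is the effect for a daughter of first cousins.

What would the shortcut cost? Multiply that slope by var(F_ROH)/var(F_UNI). If luck triples the variance, you keep about a third. Outbred populations suffer most, and recruiting more women only sharpens the diluted answer.

Researchers have had mixed results here, so enter both measures in one regression and see for yourself whether F_ROH holds the signal.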